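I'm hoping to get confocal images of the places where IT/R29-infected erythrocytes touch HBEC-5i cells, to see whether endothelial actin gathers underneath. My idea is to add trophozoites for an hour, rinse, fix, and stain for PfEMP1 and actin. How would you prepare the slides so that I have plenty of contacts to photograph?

An hour with trophozoites will leave you very few, because this rosetting line hardly binds that way. Leave unpurified rings on the monolayer overnight, undisturbed, for about eight times the binding. Before fixing, prop the slide face down in warm, bicarbonate-free RPMI for 30 minutes so that loose cells drop off. Search ten fields, as contacts cluster.

Not every lab gets the same result, so try both starts without agitation, sharing medium, wash, and binding and nonbinding controls. If rings give clearly more contacts, image the overnight slides.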